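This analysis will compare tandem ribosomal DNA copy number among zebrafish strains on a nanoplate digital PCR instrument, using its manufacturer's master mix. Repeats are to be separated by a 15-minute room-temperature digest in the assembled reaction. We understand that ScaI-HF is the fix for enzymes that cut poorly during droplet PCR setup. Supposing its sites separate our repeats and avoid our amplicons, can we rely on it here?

Without that substitution, about 5 U of HindIII-HF or BamHI-HF leaves DNA largely undigested in QX200 EvaGreen Supermix over such an incubation, which would be expected to depress repeat counts. ScaI-HF cuts there, but its success may not transfer to nanoplate chemistry. Regardless of vendor advice, we will therefore give 140 ng of DNA our planned incubation with 5.5 U in 22 µL of our 1× mix, and compare it by gel with uncut and buffer-digested DNA. We will adopt ScaI-HF if it matches the digested smear, and otherwise screen another enzyme.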